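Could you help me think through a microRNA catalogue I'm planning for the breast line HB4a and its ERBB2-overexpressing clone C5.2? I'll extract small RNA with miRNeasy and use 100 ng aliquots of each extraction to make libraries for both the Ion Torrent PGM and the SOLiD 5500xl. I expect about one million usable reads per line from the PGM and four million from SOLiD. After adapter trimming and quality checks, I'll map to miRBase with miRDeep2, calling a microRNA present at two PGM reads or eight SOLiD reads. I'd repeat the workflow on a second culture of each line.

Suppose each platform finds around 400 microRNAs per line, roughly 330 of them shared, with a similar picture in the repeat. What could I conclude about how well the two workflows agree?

With 400 microRNAs on each list and 330 shared, each workflow recovers about 82% of the other's calls. The combined catalogue contains 470, of which 70% are shared and about 70 are unique to each platform.

The fourfold difference in depth is the first thing I would weigh, since a shallow PGM run could simply miss rare species. Your thresholds largely deal with that: two reads in one million and eight in four million both mean two reads per million. A microRNA present at five per million in the library would pass the PGM cutoff about 96% of the time from sampling alone, and one at ten per million would almost never be missed. Serious undersampling would also make the PGM list shorter and mostly nested within the SOLiD list. You instead have equal totals and equally many unique calls on each side.

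Species close to the cutoff will still fall in or out by chance, so an individual unique call need not reflect a platform preference. The overlap between your repeat cultures on the same platform gives a useful yardstick for that variation.

You could conclude that the two workflows agree well, and reproducibly, on which microRNAs are detectable in both lines at about two reads per million. They give catalogues of similar size with a common core of roughly 330, and neither shows a clear detection advantage at that threshold.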